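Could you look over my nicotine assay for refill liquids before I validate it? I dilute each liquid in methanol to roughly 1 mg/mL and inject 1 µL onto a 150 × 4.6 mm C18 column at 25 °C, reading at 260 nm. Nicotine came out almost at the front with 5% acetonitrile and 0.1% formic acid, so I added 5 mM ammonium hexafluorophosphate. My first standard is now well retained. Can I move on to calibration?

Change the salt level and diluent first. Good retention in one run does not establish a stable shape. At 5 mM hexafluorophosphate, your methanolic injection can give misshapen peaks that differ from run to run, although it occupies less than a thousandth of the void volume.

1. Make the aqueous component 20 mM in ammonium hexafluorophosphate, keeping 5% acetonitrile and 0.1% formic acid throughout. Expect a retention factor, k = (tR − t0)/t0, of roughly 6, where tR is retention time and t0 is void time.
2. Dilute the liquids and standards in that mobile phase. If you are tied to both methanol and 5 mM, drop to 0.5 µL.
3. Inject your most concentrated preparation six times and superimpose the traces. Examine shoulders, widths and tailing, since areas alone can hide the problem.
4. If the run is too long, add a little acetonitrile or warm the column before considering less salt.

The evidence behind these settings is narrow, and your C18 may behave differently. Calibrate once the traces coincide under your final conditions.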